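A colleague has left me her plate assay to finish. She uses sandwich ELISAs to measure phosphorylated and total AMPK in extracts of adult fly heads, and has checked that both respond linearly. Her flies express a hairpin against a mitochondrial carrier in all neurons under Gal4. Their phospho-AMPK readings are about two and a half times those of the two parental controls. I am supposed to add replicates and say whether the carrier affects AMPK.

More replicates would only sharpen an ambiguous comparison. Her knockdown is the only group driving a hairpin, and that alone can produce a doubling or tripling of head phospho-AMPK. The increase would already be in the extract, so changing from blots to wells won't remove it.

So my first task is fly work. I need her driver with a hairpin that has no fly target, probably GFP, in the same vector, hairpin format, site and background. I also want two or three driven hairpins against unrelated genes to see how widely lines scatter. These will grow beside her three genotypes, and every plate will carry all groups at equal protein input.

From the phospho-to-total values, I'll compute GFP ÷ driver-only for the artifact. Its size is only thinly documented, and could differ with this normalization. Then I'll test knockdown ÷ GFP and attach a confidence interval.

If the carrier line falls within the scatter, I'll call it inconclusive. If it sits well above, I'll seek a mutant for confirmation.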